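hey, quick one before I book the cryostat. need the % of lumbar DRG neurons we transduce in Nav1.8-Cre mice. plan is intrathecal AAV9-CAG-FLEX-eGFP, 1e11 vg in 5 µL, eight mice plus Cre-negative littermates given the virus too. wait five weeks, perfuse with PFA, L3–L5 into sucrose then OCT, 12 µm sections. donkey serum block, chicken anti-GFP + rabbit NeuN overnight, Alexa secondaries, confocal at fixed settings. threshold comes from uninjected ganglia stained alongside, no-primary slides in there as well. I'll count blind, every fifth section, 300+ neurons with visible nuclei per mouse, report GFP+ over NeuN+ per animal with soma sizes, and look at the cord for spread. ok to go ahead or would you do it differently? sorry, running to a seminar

The most obvious way to get a false percentage is GFP expression without Cre. FLEX preparations can contain a few already recombined genomes, and antibody staining makes weak leak visible. The injected Cre-negative littermates measure exactly this at the same dose. Autofluorescence, which is substantial in DRG neurons, is covered by setting the threshold on uninjected ganglia stained alongside. Five weeks is ample for expression, and GFP staining should survive this fixation and freezing.

The denominator also matters. GFP requires both viral entry and Cre, so GFP-positive over NeuN-positive cells gives the share of all lumbar DRG neurons expressing the construct. Its ceiling is the Nav1.8 lineage, roughly three quarters of the neurons. It would understate efficiency within that lineage, but the stated question concerns lumbar DRG neurons overall, and the ratio matches it.

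Two errors could escape the staining controls. Large neurons appear in more sections than small ones, which would bias the count against the mostly small Nav1.8 population. Requiring a visible nucleus removes much of that bias, and sampling every 60 µm prevents double counting. Differences in nuclear size leave a residual error, roughly a few percentage points, and the soma measurements help in judging it. Alternatively, heavy GFP expression could kill transduced neurons before counting. That is possible with AAV9 and CAG, but this is an ordinary mouse dose and interval, so loss sufficient to change the conclusion seems unlikely.

Intrathecal injections sometimes miss, but reporting each of eight animals will expose that variation, and the cord provides supporting evidence of delivery. Green fibres in the dorsal horn are expected from labelled afferents and would not by themselves indicate spread. Counting 300 neurons gives a sampling error of roughly three percentage points per mouse, which is adequate here.

Go ahead as planned and book the cryostat. The risk of a materially misleading percentage looks low, and that judgement is fairly secure.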